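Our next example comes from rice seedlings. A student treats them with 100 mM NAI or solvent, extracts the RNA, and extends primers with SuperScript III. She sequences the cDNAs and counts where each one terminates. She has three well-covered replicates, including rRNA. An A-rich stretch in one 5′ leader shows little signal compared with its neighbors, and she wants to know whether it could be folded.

When would quiet adenines make us suspicious of the assay? They would when NAI adducts are read as mutations by TGIRT-III. There is limited evidence that adenine can give the weakest response with that combination, so an open A-rich stretch can pass for a paired one.

Now look at what she counted. Her signal consists of reverse-transcription stops, and adenine responds strongly to NAI in that readout. The concern does not apply, and she can follow the ordinary analysis.

First, she assigns each stop to the nucleotide that blocked the enzyme, one position beyond the last nucleotide copied. She confirms that the leader has adequate coverage in treated and solvent libraries, because a lack of reads says nothing about structure.

Second, she puts the libraries on a comparable basis by converting counts to stop rates, dividing stops at a position by the number of cDNAs that reached it. She subtracts the solvent rate from the treated rate to remove natural termination, and masks positions with very high background.

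Third, she normalizes all four bases together using her usual procedure and checks that the replicates agree. She has no reason to boost adenines or discard them. Doing so would distort or waste some of her most useful data.

Fourth, she runs the routine quality check on rRNA, confirming that exposed, unpaired nucleotides are generally more reactive than paired ones.

Fifth, she compares the stretch with its neighbors over windows, say 50 nucleotides wide, and supplies the reactivities, adenines included, to a folding program to look for a plausible pairing partner.

If the stretch is reproducibly quiet, she should take that as evidence that it is constrained, consistent with folding. As always in living cells, a bound protein could also protect it, and probing deproteinized RNA would help distinguish the two.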